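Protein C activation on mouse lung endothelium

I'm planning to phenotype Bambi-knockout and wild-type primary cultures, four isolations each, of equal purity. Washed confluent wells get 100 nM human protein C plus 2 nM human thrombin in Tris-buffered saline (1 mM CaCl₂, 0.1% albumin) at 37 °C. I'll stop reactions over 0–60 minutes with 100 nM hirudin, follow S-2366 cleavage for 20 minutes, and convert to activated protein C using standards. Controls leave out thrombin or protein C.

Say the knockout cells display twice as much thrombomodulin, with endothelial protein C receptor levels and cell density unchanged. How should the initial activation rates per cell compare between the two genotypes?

The rate should track the number of thrombin–thrombomodulin complexes, provided little activation happens elsewhere. Free thrombin does activate protein C, and your omission controls wouldn't reveal that. In millimolar calcium, though, it is roughly a thousandfold less effective than bound thrombin. Even with only 1% bound, it would contribute about a tenth of the signal, turning a twofold difference into about 1.9-fold. A cell-free well containing both proteins would measure this background.

Extra thrombomodulin could also go unnoticed if thrombin ran short. As a rough estimate, 30,000 cells carrying 50,000–100,000 copies each in 100 µl give 25–50 pM, far below your 2 nM thrombin. Fractional occupancy should therefore be the same in both genotypes, so doubling thrombomodulin doubles the complexes. With protein C and its receptor unchanged, each complex should see a similar substrate supply.

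Expect the knockout cells to activate protein C at about twice the wild-type initial rate per cell. Take the slopes from the early, linear part of the time course after subtracting background.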